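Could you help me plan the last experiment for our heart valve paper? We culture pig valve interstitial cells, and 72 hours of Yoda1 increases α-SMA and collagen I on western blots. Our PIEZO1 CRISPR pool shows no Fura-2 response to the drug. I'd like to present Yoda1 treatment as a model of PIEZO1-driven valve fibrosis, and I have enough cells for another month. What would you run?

Spend the month measuring those two proteins in the knockout. PIEZO1 loss often removes Yoda1 effects even at four days, but a flat Fura-2 trace cannot exclude other routes during long exposure. Findings vary between laboratories, so your valve cells need their own test.

1. Treat low-passage, genotyped knockout and scrambled-guide cells together at several doses, with time-matched vehicle, in three or more independent experiments.
2. Recheck calcium loss at each passage, up to your top dose. Confirm that ATP still raises calcium and TGF-β still induces your markers.
3. Collect early RNA and 72-hour protein, comparing baselines too. A weakened transcript response does not guarantee that the protein follows.
4. For each marker, calculate R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with its uncertainty. Test the genotype-by-treatment interaction, matched by experiment.
5. Confirm with siRNA.

Build your model on doses and markers with strong control responses and R near zero. If collagen still rises, test validated null clones before blaming another target, since your pool may contain functional cells.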